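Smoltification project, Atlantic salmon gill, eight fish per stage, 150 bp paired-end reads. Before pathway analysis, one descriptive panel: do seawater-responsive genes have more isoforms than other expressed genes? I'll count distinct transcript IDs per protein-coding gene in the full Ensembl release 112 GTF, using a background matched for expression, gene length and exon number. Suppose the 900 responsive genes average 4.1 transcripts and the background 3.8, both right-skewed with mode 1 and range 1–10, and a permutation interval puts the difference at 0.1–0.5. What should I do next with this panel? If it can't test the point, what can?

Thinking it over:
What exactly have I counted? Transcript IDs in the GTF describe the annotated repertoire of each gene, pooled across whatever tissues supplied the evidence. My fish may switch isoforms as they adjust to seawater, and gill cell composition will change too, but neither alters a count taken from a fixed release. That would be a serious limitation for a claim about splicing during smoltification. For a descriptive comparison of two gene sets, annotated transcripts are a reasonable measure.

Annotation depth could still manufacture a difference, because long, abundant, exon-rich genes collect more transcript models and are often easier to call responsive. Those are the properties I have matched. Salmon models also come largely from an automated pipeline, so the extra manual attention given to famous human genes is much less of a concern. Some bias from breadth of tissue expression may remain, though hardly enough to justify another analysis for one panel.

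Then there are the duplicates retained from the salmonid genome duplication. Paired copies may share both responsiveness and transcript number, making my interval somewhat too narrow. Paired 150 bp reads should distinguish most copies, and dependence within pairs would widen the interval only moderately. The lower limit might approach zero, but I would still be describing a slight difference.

That description assumes every count is exact, so I should ask whether the range is believable. A geometric distribution with mode one and mean four, as a rough guide, puts about five percent of genes above ten. I would expect dozens among 900, yet I have none, and the background ends at the same round number. A ceiling in the automated annotation is a plausible explanation, though these summaries cannot prove it. Genes listed with ten transcripts might then have many more, and the difference could look slight partly because the top has been cut off.

My next step is to tabulate every count in the complete GTF and look for an abrupt stop or a pile-up at ten. If it is there, I will treat that category as ten or more, report its share of each group separately, and calculate means only for genes below it in both groups, labelled accordingly. A rank test run with the ceiling genes tied, then with them removed, will show whether the conclusion depends on those uncertain counts. The pathway analysis can proceed with the full gene list.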